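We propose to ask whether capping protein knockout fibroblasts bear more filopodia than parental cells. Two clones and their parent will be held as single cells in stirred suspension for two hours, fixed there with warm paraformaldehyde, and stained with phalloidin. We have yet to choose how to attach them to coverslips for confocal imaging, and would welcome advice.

I paused over the coverslips, because the surface beneath a specimen can alter the shape being measured. Living knockout fibroblasts on fibronectin build extra stress fibers and adhesions, and fail to show the numerous filopodia that they make on glass, probably because spreading tightens the membrane. For that to happen, though, a cell must be alive to grip the coating and spread. Yours will be fixed before they ever meet it, so its adhesiveness cannot govern how many filopodia they form.

One standard mounting method is enough. Coat coverslips with 0.01% poly-L-lysine for 30 minutes, rinse with water, and let the stained cells settle from protein-free buffer. Treat all three lines alike, mount with a spacer, and count through stacks spanning each whole cell.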